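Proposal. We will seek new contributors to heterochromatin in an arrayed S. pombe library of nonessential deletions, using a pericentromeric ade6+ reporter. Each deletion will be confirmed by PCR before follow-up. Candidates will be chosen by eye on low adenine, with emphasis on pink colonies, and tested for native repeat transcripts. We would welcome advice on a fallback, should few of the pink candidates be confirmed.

Review. Many reviewers would blame failed confirmations on incorrect library strains, but your PCR step already excludes those.

My concern is that entry depends on a subtle change in an end product, well downstream of the event you care about. Every intervening step offers another route to that change, so weak hits can be numerous and largely beside the point.

Between ade6+ expression and a red colony lie the formation and storage of pigment. Deletions acting there probably account for many pinks, though this remains conjecture. A poor yield could then persuade you to abandon partial mutants when a better way of finding them exists.

Name growth without adenine as the fallback or, better, as the primary screen. Its advantage is empirical and not yet broadly established: it roughly equals colour for strong defects, and about quadruples the share of known silencing genes among intermediate hits. Specify quadruplicates of the whole library on adenine-free PMG, at 32°C for about five days, timed so that sir2Δ can be told from wild type. Divide colony sizes into four ranks and advance everything in the strongest two. State that a candidate need not change colour, and remove the preference for pinks.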